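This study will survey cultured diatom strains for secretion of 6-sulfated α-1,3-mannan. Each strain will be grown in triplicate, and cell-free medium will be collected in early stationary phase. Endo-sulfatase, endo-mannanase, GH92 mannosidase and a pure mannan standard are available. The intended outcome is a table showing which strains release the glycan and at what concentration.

All media will undergo anion exchange before digestion, because active enzymes can give no signal on exudate that is merely concentrated and desalted. Columns will initially be washed with 1.35 M NaCl and eluted with 2.5 M. Acid hydrolysis of salt steps will confirm the mannose-rich fraction for each strain.

Desalted eluates will be digested with all three enzymes in excess. Reducing sugars will be measured with PAHBAH, since a free mannose assay would miss the main product, mannose-6-sulfate, without an additional exo-acting sulfatase. Signals will be corrected for heat-inactivated controls and calibrated against digested standard.

Culture concentration will be calculated as eluate mannan mass divided by the product of fractional recovery and culture volume. Recovery, expected to be roughly 80%, will be measured with a known load. Quantification is not established across species, so this check will be repeated for each strain.

A negative will be entered as "not detected" only if spiked mannan gives comparable gains in eluate and buffer. All other negatives will be entered as "inconclusive" and retested after further purification.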